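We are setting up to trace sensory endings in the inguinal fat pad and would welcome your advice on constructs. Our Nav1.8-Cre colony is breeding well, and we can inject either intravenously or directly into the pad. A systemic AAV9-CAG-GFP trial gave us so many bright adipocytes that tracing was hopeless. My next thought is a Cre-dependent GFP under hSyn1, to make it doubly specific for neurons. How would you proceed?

Let Cre provide the specificity, and keep a ubiquitous promoter such as EF1α. Cre can switch a cassette on, but it cannot make a poorly active promoter work. Delivered systemically in AAV9, hSyn1 can leave both CGRP-positive and TH-positive axons in this pad unlabelled, even after anti-GFP staining and despite widespread synapsin in the nerves. I would not assume that local delivery fixes that. EF1α reaches both groups, with less non-neuronal expression than CAG.

1. Obtain Cre-dependent EF1α-GFP in PHP.S.
2. Inject about 3e11 vector genomes into the depot to limit spread, and allow about four weeks.
3. Inject Cre-negative littermates too, and examine their adipocytes for leak. Add saline controls for autofluorescence.
4. Stain whole mounts for GFP, CGRP and TH, remembering that a TH-positive fibre can be sensory.
5. Assess coverage separately in bundles, perivascular nerves and parenchyma.

Budget for labelling only around a third of the targeted axonal area. Experience with these vectors varies between groups, so confirm the coverage in a few of your own animals before scaling up.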